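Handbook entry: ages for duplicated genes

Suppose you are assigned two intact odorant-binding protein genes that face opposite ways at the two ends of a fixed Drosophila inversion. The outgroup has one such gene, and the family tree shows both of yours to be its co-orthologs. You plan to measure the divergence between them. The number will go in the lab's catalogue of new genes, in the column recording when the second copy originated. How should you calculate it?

Two gene copies begin accumulating differences when a duplication creates them, wherever they are later moved. Trouble arises when that date is assigned to an inversion, because a Drosophila inversion can split a pair that already existed. The catalogue asks for the duplication's own age, which is the same calculation whether the copy arose with the inversion or long before it. Use the ordinary procedure.

1. Align the two coding sequences codon by codon, so that equivalent positions are compared and the reading frame is preserved.
2. Estimate K, the number of synonymous substitutions per synonymous site. These sites are used because selection on the protein distorts the rate at sites that change amino acids.
3. Calculate T = K/(2r), with r = 0.0111 substitutions per site per million years, the Drosophila neutral rate. The factor of two is needed because both copies have been changing. A K of 0.08, for example, gives about 3.6 million years.
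4. Enter T in the catalogue as the estimated age of the second copy, with K and r beside it so that others can reproduce the figure.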